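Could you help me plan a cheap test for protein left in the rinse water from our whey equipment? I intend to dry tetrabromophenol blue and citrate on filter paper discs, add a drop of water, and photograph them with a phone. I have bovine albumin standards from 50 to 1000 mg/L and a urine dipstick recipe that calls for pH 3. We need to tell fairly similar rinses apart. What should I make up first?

Copying the dipstick recipe keeps the blank yellow, but on paper that acidity can make your calibration two- to threefold shallower. Start at pH 4 instead, drying 100–250 mM citrate and 5–10 mM dye separately. Run triplicate standards at pH 3, 4 and 5 in one session, reading the red channel after 15 minutes. Choose by slope, linear range and detection limit, even if the best blank looks greenish. Then vary the citrate, since excess flattens the response. Evidence is limited and rests on bovine albumin, so check rinses spiked with whey protein.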